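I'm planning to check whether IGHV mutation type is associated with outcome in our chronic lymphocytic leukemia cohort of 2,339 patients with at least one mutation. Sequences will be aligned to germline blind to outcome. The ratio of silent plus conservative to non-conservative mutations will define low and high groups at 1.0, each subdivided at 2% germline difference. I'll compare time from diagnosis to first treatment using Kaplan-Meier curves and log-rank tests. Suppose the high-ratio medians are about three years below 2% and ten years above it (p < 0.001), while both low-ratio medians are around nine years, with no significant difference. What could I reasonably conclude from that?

You could conclude that mutation type is associated with time to first treatment, and that the usual 2% threshold appears to separate outcomes mainly in high-ratio patients. Low-ratio patients below 2%, who would conventionally be classed as unmutated and higher risk, fare about as well as the mutated groups.

The key comparison is among patients below 2%, where the medians are three and nine years. That is a large difference, and blinded alignment keeps outcome from influencing the grouping. The cutoff of 1.0 is arbitrary, but it would mainly mislead if you had tried several values and kept the best. You are fixing it in advance, and an imperfectly placed line generally blurs a real difference. Moving it might shift the medians, so treat it as a working division with no special biological meaning.

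Report the four medians with confidence intervals, along with a ratio-by-2% interaction from a Cox model, which directly tests the contrast you describe. Describe the low-ratio groups as showing no detectable difference, and the overall finding as a prognostic association.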